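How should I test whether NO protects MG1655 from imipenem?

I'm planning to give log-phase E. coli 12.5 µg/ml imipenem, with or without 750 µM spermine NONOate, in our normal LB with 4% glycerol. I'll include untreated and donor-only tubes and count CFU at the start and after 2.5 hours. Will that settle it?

**Best answer:** Using LB alone is standard, but it can miss strong protection. That donor dose does little against imipenem in rich broth while letting most cells survive in minimal glucose. This is established for just one E. coli strain and one Salmonella strain, so check yours.

Grow a parallel culture in minimal E salts with 0.4% glucose and run identical tubes. Compare final-to-initial CFU ratios with and without donor within each medium. Clear protection in LB answers your question. Otherwise, wait for the minimal-medium counts, and state the medium when reporting.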